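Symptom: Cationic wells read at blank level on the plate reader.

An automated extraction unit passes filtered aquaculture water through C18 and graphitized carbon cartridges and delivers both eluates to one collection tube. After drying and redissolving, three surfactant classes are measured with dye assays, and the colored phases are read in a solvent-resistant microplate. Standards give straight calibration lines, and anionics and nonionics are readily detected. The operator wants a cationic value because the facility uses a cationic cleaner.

Most people first load more water or raise the reader's sensitivity. Neither removes the likely cause, which is the shared tube. C18 mainly recovers anionics and carbon mainly recovers cationics, with nonionics on both. Once they are reunited, anionics suppress the cationic color, probably through ion pairing. Even a minority of anionics matters, and loading more water leaves the ratio unchanged. Cationics can also inflate cobalt thiocyanate readings of nonionics, roughly threefold when in large excess.

1. Program the unit to load C18 first and then send the collected flow-through onto carbon. Check for breakthrough if you load more than 200 mL.
2. Assign each cartridge its own collection tube. This is the essential change. Elute each with 8 mL of acetonitrile.
3. Dry under nitrogen and redissolve each extract in a measured volume of ultrapure water, about 4 mL.
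4. Run all three assays on both extracts, because the cartridges separate the classes only partly. Scale the usual aliquots of 1.1 mL for anionics, 1.1 mL for cationics and 1.5 mL for nonionics to your plate calibration. Include procedural blanks for each cartridge.
5. Calculate C = D × (A − A_blank)/m, where A is absorbance, m is the calibration slope and D is any dilution beyond that of the standards.
6. Add the results for each class as (C₁V₁ + C₂V₂)/V_sample, using the two redissolved volumes.

To verify the repair, add cationic standard to a replicate of each extract. Poor recovery suggests continued masking, so a blank-level well still cannot show absence. Distrust nonionic values from extracts with comparable cationic concentrations.

Evidence for this procedure is limited, so run a mixed standard in salt water through your own unit and report its recoveries. Expect cationics to remain underestimated. Ethyl violet with sodium sulfate tolerates the other classes, but a methylene blue assay for anionics needs its own interference check.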